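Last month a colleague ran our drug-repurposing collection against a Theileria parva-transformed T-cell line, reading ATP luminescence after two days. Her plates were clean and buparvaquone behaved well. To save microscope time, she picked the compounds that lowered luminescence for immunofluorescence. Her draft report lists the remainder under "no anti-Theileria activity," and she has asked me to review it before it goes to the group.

The plate work is sound, but that heading claims something she never measured. Her imaging can expose false positives among the selected compounds. It cannot recover a compound that shrinks the schizont while the T cells multiply as usual, because she has already discarded it. Such a compound could match buparvaquone on parasite load. Nobody knows how common these are, and only imaging the rejects will show whether this collection holds any.

I recommended changing the heading to "host viability unaffected; antiparasitic activity not determined" and, above all, removing the ATP filter. The whole collection should be stained with DAPI and anti-H3K18me1 after 48 hours at 10 µM, alongside vehicle and buparvaquone at 50 ng/mL. She should tally parasite nuclei in no fewer than 50 cells per condition in three independent runs, divide the treated mean by the vehicle mean, and subtract from one. Reductions more than three standard deviations from vehicle are hits. T-cell counts then separate the host-sparing hits from those needing a toxicity check in uninfected lymphocytes.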